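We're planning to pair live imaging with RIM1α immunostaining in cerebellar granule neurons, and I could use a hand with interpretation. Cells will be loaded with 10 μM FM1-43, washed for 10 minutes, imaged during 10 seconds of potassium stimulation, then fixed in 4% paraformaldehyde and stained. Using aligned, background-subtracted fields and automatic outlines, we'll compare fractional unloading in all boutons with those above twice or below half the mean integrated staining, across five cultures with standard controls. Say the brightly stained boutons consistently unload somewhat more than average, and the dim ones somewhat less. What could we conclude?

The first thing I'd consider is whether FM1-43 carries over into the staining image, since its broad emission could contaminate the antibody channel. To create your trend, it would have to survive processing and be brightest in the boutons that unloaded best. Ordinary FM1-43 is poorly retained by paraformaldehyde and largely leaves during permeabilisation and washing. Any remainder should also favour boutons that kept their dye, which would tend to weaken your relationship.

The potassium step also does more than release dye, because calcium entry could alter active zone proteins before you fix them. However, RIM1α is a tightly anchored scaffold, and your bright and dim groups differ more than fourfold. Ten seconds of depolarisation is unlikely to create differences that large, provided you fix promptly.

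Finally, the outlines matter because integrated staining reflects size as well as concentration. Larger boutons load more dye, but fractional unloading already divides out the amount loaded. Dye stuck to surface membrane could still depress the fraction in small boutons. As a rough illustration, an extra 10% of the signal being unreleasable would turn 40% unloading into 36%. Your ten-minute wash and background subtraction should limit this, and comparing boutons of similar area and initial FM brightness in the same images would show whether it contributes.

With a consistent trend across the five cultures, you could reasonably conclude that boutons with more total RIM1α immunoreactivity release a somewhat larger fraction of their labelled vesicles during ten seconds of depolarisation. That fits RIM's roles in vesicle priming and calcium channel recruitment. It remains a correlation, since other active zone components scale with RIM1α, and it doesn't directly measure release probability per action potential. Showing that RIM1α causes the difference would require changing its level.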